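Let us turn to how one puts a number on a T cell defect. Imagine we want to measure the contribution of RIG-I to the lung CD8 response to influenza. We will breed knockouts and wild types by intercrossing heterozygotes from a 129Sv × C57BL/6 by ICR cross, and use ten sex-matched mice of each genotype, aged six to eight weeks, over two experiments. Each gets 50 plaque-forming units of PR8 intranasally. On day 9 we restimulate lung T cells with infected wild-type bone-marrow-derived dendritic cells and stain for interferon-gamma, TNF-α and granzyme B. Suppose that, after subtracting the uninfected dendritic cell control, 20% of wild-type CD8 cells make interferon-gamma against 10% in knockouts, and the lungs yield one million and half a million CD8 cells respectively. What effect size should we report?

If the reported defect later proved wrong, the likeliest unseen step would be the breeding, since subtracting the uninfected control says nothing about other inherited differences. Separately maintained lines from this mixed stock could easily differ twofold. Here, however, both genotypes come from heterozygote intercrosses, so unlinked alleles are distributed independently of the deletion. Only the flanking region travels consistently with it. A neighbouring variant would have to halve both CD8 accumulation and responder frequency, which is possible but much less likely than an effect of losing a major influenza sensor.

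A related concern is that ICR ancestry may introduce MHC haplotypes that the stimulating dendritic cells do not share, hiding responsive T cells. MHC is unlinked to the RIG-I gene, so this should add scatter to both groups. Producing the whole frequency difference would require a marked chance imbalance across ten mice per genotype, and restimulation mismatch could not explain the lower lung cell count. H-2 typing would check this cheaply.

The effect size should combine frequency with cell yield. Wild-type lungs contain 20% of one million, or 200,000 responding cells, while knockout lungs contain 10% of half a million, or 50,000. The result to report is a fourfold reduction, or 75% fewer influenza-responsive, interferon-gamma-producing CD8 cells per lung on day 9. Its two components should appear alongside it: a twofold fall in frequency (10 percentage points) and a twofold fall in total CD8 cells.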